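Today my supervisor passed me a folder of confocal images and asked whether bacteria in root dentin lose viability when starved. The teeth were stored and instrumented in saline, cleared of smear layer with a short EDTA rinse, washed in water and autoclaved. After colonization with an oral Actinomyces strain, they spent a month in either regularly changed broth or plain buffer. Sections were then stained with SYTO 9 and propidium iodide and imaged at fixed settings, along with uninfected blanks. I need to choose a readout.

My first choice is the red fraction of total fluorescence. Is there any reason to distrust it here? There would be if these teeth had seen sodium hypochlorite. It attacks collagen, particularly in combination with EDTA, and can give even sterile dentin a red gradient that passes for dead cells. But the record runs from storage to staining, and the canals were instrumented in saline and sterilized by heat. Neither broth nor buffer introduces hypochlorite, so that cause is absent and the ordinary readout stands.

I will code the filenames so that I score blind, take background from the blanks already in the folder, and use one set of thresholds throughout. For each field I will divide red by the sum of red and green. Then I will average within each tooth and root level and compare fed with starved roots at corresponding levels, keeping the tooth as the unit of replication.

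Should the starved roots be redder, I will report that starvation reduced bacterial viability as judged by membrane integrity. I can start this afternoon.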